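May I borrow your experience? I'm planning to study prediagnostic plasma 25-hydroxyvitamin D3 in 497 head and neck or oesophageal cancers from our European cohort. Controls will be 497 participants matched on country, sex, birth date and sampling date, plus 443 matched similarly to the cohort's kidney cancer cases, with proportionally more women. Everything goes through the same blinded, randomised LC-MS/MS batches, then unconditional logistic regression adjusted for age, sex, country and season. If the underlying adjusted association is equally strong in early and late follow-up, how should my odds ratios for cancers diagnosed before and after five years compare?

I'll start with what the instrument sees: ions with the retention time and mass transitions of 25-hydroxyvitamin D3, measured against an internal standard. The C3 epimer can give the same signal if it isn't separated, but in adults it is usually only a few per cent of the total. To distort the comparison, it or any storage loss would have to differ substantially between early and late cases. The analyte is stable in frozen plasma, sampling dates are matched and batches are randomised, so I don't expect that.

Next I wonder about the borrowed controls. If vitamin D had no association with these cancers, could their excess of women create one? It could in a crude comparison, but sex is in the model, along with age, country and season. Being matched to kidney cancer cases doesn't give these people kidney disease. Any leftover imbalance should be small, and would act similarly on both estimates if both use the full control pool.

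Then I ask what the concentration reflects in the person. With no causal effect at all, smoking or poor health could still produce an inverse association, and undiagnosed disease could strengthen it early on. One sample also represents later vitamin D status less well as the years pass. These matter for interpreting cause, but you have supposed that the adjusted association is equally strong in both periods, and levels track reasonably well over several years. I would expect at most a slight late weakening.

So your two odds ratios should be about the same, each near the overall estimate but with a wider confidence interval. With roughly 250 cases per period, chance alone could separate the odds ratios per doubling by up to roughly 30 to 40 per cent. I would test heterogeneity directly, allowing for the shared controls, since one estimate could reach significance while the other narrowly misses.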